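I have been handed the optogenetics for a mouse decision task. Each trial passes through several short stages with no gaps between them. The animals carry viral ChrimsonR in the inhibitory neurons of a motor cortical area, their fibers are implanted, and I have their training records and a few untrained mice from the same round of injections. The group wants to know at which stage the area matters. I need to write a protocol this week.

Cortical firing can stay low after interneuron stimulation for much longer than the opsin or GABA-A currents are expected to last. I therefore cannot read the silent interval off the laser command. If I copy a 40 Hz protocol, I might knock out two stages while labeling only one.

So I want as few pulses as will do the job. My first guess is 10 Hz, 2 ms, 635 nm and 2 mW out of the patch cable. That guess comes from sparse evidence with strong expression, and ours may be weaker.

I will record from the untrained mice awake, bracketing it with 5, 20 and 40 Hz. Each setting needs around 20 sweeps containing 4 s of baseline, a stage-length train and several seconds of darkness. For suppressed cells, I will plot one minus the train-to-baseline firing ratio alongside recovery time, and look for rebound.

If spikes break through between flashes, I go faster. If the silence eats into the following stage, I go slower. The lowest rate with essentially full suppression and quick recovery goes in the protocol. Any second region gets its own calibration.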